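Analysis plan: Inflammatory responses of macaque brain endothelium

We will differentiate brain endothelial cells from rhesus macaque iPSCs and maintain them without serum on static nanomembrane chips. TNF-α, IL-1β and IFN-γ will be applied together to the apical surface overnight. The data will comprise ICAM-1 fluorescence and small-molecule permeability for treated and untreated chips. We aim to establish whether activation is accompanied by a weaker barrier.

The customary choice would be a nanogram-per-milliliter dose from another endothelial model, but that risks measuring missing cells. In one human line cultured this way, 10 pg/ml each activates with some leak, 25 disrupts most barriers, and 50 to 100 causes cell loss. Whether macaque cells match is unknown. We will therefore pilot 0, 1, 10, 25, 50 and 100 pg/ml plus the customary dose, assessing live coverage and lucifer yellow permeability before interpreting ICAM-1. Unassayable chips will be reported. The main comparison will use a dose that raises ICAM-1 while preserving coverage.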